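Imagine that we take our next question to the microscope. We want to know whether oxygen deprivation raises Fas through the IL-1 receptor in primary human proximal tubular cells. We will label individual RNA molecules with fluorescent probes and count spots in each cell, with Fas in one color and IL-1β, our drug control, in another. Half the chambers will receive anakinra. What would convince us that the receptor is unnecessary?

You may want to say, "The control spots disappear and the Fas spots stay." But these cells can keep their Fas induction, while IL-1β message falls tenfold, even when the stimulus is pure IL-1β! Some 40 picograms per milliliter takes Fas almost to its ceiling, so our best guess is that a trickle of signal keeps it there. Changing to a microscope does nothing to that biology.

So we prepare four more chambers: vehicle, drug, recombinant IL-1β, and IL-1β with drug. We add enough cytokine to turn Fas fully on and generously cover what the deprived cells might encounter. And we count the Fas spots.

Are they back near resting numbers? Then an unchanged response to low oxygen counts against needing the receptor. Are they still abundant? Then we know blockade failed for Fas, but not why. We dilute the cytokine to see where Fas responds, and repeat with more drug, short of toxicity, which has yet to be shown to work. Let the Fas channel choose your dose.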